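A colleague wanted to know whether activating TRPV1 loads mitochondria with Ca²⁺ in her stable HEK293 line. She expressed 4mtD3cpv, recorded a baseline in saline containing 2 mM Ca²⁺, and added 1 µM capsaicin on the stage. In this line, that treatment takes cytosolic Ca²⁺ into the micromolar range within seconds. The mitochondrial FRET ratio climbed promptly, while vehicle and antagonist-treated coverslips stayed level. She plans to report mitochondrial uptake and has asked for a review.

Most people would start by comparing each cell's peak ratio change with vehicle, and that is the right analysis here.

The sensor becomes a concern when TRPV1 on the ER produces a slow leak that SERCA largely recaptures. Matrix Ca²⁺ then stays so near 0.1 µM that 4mtD3cpv can miss the rise, even though it detects ATP responses. Such an experiment calls for the more sensitive mito-R-GECO1, possibly about 10 µM resiniferatoxin, and immediate recording, because the rise can become a fall by 30 minutes.

Her cells, however, reach micromolar cytosolic Ca²⁺ within seconds. That supplies a large, fast load, which suits a sensor with a Kd near 0.6 µM. Switching would sacrifice the ratio's resistance to artifacts and make saturation more likely.

She should subtract background from both channels, calculate (R − R₀)/R₀ using the baseline ratio R₀, and compare treatments across independent preparations. The usual check against the sensor's maximum will show whether the peaks are clipped. Her conclusion of mitochondrial uptake stands.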